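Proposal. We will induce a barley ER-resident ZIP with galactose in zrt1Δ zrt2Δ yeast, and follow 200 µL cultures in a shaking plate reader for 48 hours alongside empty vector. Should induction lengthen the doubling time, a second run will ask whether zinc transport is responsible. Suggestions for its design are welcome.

Review. One growth curve will be reporting two changes. An internal carrier lowers its cargo in one place while raising it in another, and either may hurt. You might attribute slowing to a zinc-depleted ER and overlook the cytosol, given the host's poor uptake. On agar, however, one insect ER/Golgi ZIP inhibits this same mutant, probably through surplus cytosolic zinc. Your protein in broth may do likewise.

Build the second run around TPEN, which chelates zinc inside cells. Grow both induced strains without it, at 20 µM, and at a few lower doses, since the agar dose may not transfer. Extra zinc would tell you less, as it might simply compound an unrelated sickness. Count only faster growth of the ZIP strain itself as rescue, and call that consistent with transport into the cytosol.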